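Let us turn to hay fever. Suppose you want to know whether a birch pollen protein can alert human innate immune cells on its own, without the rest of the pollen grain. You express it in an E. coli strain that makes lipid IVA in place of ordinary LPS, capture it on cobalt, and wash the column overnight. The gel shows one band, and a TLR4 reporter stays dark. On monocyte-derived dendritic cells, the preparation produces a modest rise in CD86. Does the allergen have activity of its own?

Treat the protein with polymyxin B resin before you answer. That sounds odd when the host is called endotoxin-free, but your dark reporter speaks only for TLR4. Dendritic cells sense many other bacterial products, and some survive even an overnight wash. The resin can strongly reduce their activity. They are probably lipoproteins that stimulate TLR2 and follow lipid IVA onto the beads, although that is unproven.

Here is what you do. Dialyze the allergen into 150 mM NaCl with phosphate at pH 7.4, bring it to 1 mg/ml, and put some aside untreated. For every milligram, wash 200 µl of resin twice with endotoxin-free PBS. Keep resin and protein mixing for 8 hours at room temperature. Experience with this recipe is narrow, so first see whether a small portion stays stable and comes back. Then take out the beads, sterile-filter, measure the concentration again, and freeze aliquots.

Now, which cells will tell you whether it worked? Choose monocytic reporters rich in CD14, such as THP-1 NF-κB cells with added TLR4, MD2 and CD14. A line without those additions can respond beautifully to synthetic lipopeptide and barely notice your contaminants, probably because CD14 amplifies the response. A good positive control therefore cannot vouch for the line.

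Titrate treated and untreated allergen at equal concentrations spanning your working dose, so that losing protein cannot fool you. Use 50,000 cells in 100 µl, include buffer, ultrapure LPS and synthetic lipopeptide, and read fluorescence in living cells after 24 hours. You want the working dose to look like buffer. If it does not, try fresh resin or a mammalian host.

Finally, go back to the dendritic cells. Some contamination may remain, so credit the allergen only if it outperforms an identically processed empty-vector preparation, or if a mammalian-made version also raises CD86.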